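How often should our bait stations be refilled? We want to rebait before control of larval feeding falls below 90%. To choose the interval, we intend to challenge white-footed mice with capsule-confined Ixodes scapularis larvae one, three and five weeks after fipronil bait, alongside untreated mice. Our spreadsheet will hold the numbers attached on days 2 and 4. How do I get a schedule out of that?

Accepted answer: Base the schedule on replete larvae collected from each mouse. As protection fades, the difference between your two attachment counts exaggerates control by around 10 to 15 percentage points, so you could rebait too late.

Keep the mice over individual water moats and search twice daily through day 4, then for as long as live larvae keep feeding. For each challenge, compute 100 × (C − T) / C, with C and T the average replete yields of untreated and baited mice. Schedule refills no later than the last tested week before that figure falls below 90%.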